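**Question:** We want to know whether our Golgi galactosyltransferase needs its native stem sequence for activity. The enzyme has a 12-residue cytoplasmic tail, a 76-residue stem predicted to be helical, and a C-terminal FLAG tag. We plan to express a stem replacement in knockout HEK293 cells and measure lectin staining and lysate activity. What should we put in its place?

**Best answer:** Any replacement changes more than the property you're testing. When one part does several jobs, all the damage gets blamed on the job you meant to remove. Deleting yeast FLO11 to study smooth colonies, for instance, alters many genes that smoothness doesn't, possibly through feedback.

Your stem supplies spacing as well as sequence. A flexible chain can stretch over twice as far per residue as a helix, so 76 residues of glycine-serine could fail and make a dispensable sequence look essential.

Matching the count doesn't control length. Linkers can be too long or too short, and a half-length one can preserve activity that the matched one loses, though the evidence is thin. Order about 4, 40 and 76 residues, compare staining and activity per unit enzyme with wild type, and judge the requirement from whichever performs best.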